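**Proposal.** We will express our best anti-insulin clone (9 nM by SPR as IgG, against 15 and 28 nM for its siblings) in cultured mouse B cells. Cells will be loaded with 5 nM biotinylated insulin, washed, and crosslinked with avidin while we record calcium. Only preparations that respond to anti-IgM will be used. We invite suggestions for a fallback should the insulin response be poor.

**Review.** Most readers will ask whether the cells can signal at all, but your anti-IgM criterion answers that.

My concern is that "best" was decided in a different molecular format. A change of format need not treat all candidates alike, and near neighbours are easily reordered. Your leading IgG might, as a membrane receptor, shed its insulin before the avidin arrives, while a sibling holds on. Such reversals have no established cause and rest on little evidence, but overlooking one could lead you to conclude that scarce insulin cannot load these B cells.

The fallback should state that SPR can misrank receptors, and reopen the choice on cells. Express all three with a nonbinding control, match surface immunoglobulin by Fab staining, titrate insulin from 0.1 nM to saturation, and measure dissociation in excess unlabeled insulin. Avoid ranking by responses to micromolar insulin, which can favour the receptor that releases it faster. Select on near-physiological occupancy and half-life, then repeat the avidin test.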